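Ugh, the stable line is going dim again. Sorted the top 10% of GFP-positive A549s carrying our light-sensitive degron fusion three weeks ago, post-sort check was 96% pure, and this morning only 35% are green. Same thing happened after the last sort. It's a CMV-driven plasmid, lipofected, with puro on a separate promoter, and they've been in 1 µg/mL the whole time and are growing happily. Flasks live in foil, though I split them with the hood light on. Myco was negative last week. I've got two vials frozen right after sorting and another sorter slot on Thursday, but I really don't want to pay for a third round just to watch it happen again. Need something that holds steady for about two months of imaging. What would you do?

I'd skip Thursday's sort and rebuild the line. The likeliest problem is CMV silencing, helped along by dim cells outgrowing bright ones. Because puro has its own promoter, cells can lose your fusion and stay resistant, so another bulk sort will probably go the same way.

Put the fusion under full-length EF1α or CAG with IRES-puro on the same transcript, so selection maintains expression. IRES also avoids the extra residues that 2A leaves, which can matter for a terminal degron. Deliver it by piggyBac, or use lentivirus with EF1α at an MOI around 0.3. Select for about a week at a dose that kills parental cells, then sort once for moderate expression, since the brightest cells may carry the greatest burden. Allow four to six weeks.

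First, check that you aren't simply triggering the degron. Keep one dish strictly dark for 48 hours, handling it under red light if it's blue-responsive, and compare it by flow with one handled normally. If the green returns, turning off the hood light may be all you need. Give a third, dark dish 2 mM sodium butyrate for 24 hours. Recovery only there supports silencing, although no response doesn't exclude it. Include parental cells in puro too, to confirm that it still kills them within three or four days.

To keep imaging meanwhile, thaw one vial, expand it briefly and freeze as many small aliquots as you can, leaving the second untouched. Use each for only a week or so, checking the green fraction as you go. If recloning is impossible, spend Thursday's slot on single cells in two or three 96-well plates, and keep a few clones that stay uniformly green for a month and still degrade the fusion under light.

Whichever line you end up with, bank at least ten early vials and thaw a fresh one every three weeks, so no culture has to last the full two months.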